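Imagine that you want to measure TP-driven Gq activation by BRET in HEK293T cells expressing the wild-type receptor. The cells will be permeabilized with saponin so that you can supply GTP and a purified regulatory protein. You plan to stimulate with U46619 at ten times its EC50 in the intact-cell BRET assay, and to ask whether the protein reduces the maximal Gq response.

The response to a fixed dose depends on its ratio to the EC50 in the preparation being measured. For a curve of unit slope, the fraction of maximum is f = A/(A + EC50), where A is the agonist concentration.

Call the intact-cell EC50 E, and let permeabilization multiply it by s. At A = 10E, f = 10/(10 + s). With no shift, f is about 0.9. But wild-type TP loses around 30-fold in potency in permeabilized G protein assays, which puts f near a quarter. Your supposed maximum would then lie low on the curve. Because the readout is amplified, s need not equal the change in affinity.

The shift is not consistent from one laboratory to another, so measure f yourself.

1. Establish a usable signal, expecting it to be much smaller than in intact cells. Start by titrating GTP around 1 µM, and subtract the response to GTP alone.

2. Confirm permeabilization with apyrase in separate wells without added GTP. The setup works if U46619 gives a response beyond GTP alone and none with apyrase. This will not bring potency back.

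3. Prepare intact and permeabilized samples with matching buffer, albumin and instrument, leaving out the regulatory protein. Give each 10E and then a saturating dose.

4. Divide the first corrected response by the second to obtain f. Accept the result if intact cells give about 0.9 or more and extra agonist raises neither sample further.

Rearranging gives s = 10(1 − f)/f, but that estimate rests on one dose and an assumed slope, so it is only a guide.

If both samples give about 0.9, retain 10E. If the permeabilized sample is almost flat, inspect its raw BRET baselines before adding more ligand. If it responds with a clearly lower f, measure a full curve from 0.3E to 1,000E, fit it, and test the regulatory protein at a concentration on that curve's plateau.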